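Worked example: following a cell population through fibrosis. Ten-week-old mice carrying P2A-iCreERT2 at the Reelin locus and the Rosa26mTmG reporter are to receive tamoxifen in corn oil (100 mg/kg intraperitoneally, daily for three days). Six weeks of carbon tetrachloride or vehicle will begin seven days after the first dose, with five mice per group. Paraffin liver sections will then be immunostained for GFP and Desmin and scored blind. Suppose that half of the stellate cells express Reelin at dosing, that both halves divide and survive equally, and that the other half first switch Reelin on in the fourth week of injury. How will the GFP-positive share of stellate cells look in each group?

Let's start with what pulse-chase labelling relies on. It was worked out in tissues where CreERT2 stays quiet without ligand and tamoxifen clears before new cells express the driver. Does an injured adult liver meet those conditions?

First, we could get recombination without tamoxifen once the second half switches Reelin on. To move 50% to 60%, a fifth of those cells would have to recombine in under three weeks. Background recombination exists, but mTmG is a relatively hard reporter to trigger, so roughly a few percent at most is more plausible. Injured mice given no tamoxifen would measure it.

Second, tamoxifen lingers in an oil depot, and we are damaging the organ that metabolises it. That would matter if Reelin came on in the first days of injury. But week four begins about 26 days after the last dose, and the drug had five days to clear before any damage. Little activity should remain.

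So we expect about the same GFP-positive share in both groups: roughly half of stellate cells, or equally lower in both if induction is incomplete. Fibrosis increases stellate numbers, but equal growth preserves the ratio, and the late Reelin expressers stay essentially GFP-negative.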